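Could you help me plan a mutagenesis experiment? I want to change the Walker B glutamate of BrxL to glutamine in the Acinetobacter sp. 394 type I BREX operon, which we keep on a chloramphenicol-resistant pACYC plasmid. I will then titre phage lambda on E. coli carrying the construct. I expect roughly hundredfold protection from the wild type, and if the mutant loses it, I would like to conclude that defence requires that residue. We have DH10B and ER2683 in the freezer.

The choice that matters most is where the finished assembly goes: put it directly into ER2683. The familiar route through DH10B can leave essentially every clone with an inactivating mutation somewhere in this operon. That could wipe out your hundredfold protection even if the glutamate were dispensable, and moving the plasmid to another strain afterwards would not repair it.

1. Make the substitution in a plasmid carrying brxL alone, and confirm its sequence.
2. Amplify the mutant gene. Amplify the remainder of the operon plasmid as two overlapping fragments, with ends that also overlap the gene fragment.
3. Gel-purify all three products and join them by Gibson assembly.
4. Transform the reaction into ER2683, which maintains the active system, and select on chloramphenicol at 25 µg/mL.
5. Sequence the whole plasmid from several colonies. Reads across the codon and junctions would miss distant damage. Keep clones with only your substitution, and freeze them in ER2683.
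6. Titre lambda on the mutant, wild-type operon, empty vector and a brxL deletion, all in that host, with at least three biological replicates.
7. Calculate fold protection as the titre on the empty-vector strain divided by the titre on the test strain.

ER2683 gives intact clones in bench experience, but that is not a like-for-like comparison, so the quality of the fragments or assembly could also account for the difference. Should your clones keep arriving broken, split one reaction between the two strains, separately split a verified wild-type plasmid, and sequence several whole plasmids from each. Damage limited to one strain points to that host, whereas damage limited to the assembly in both points to your fragments or mutation.

Call the glutamate necessary only if a fully verified mutant loses protection while the wild type beside it retains it.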